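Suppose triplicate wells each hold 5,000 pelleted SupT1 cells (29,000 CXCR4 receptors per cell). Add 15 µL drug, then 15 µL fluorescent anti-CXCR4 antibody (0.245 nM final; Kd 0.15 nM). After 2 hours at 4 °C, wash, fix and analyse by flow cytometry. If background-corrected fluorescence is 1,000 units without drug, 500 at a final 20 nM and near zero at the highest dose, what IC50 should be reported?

The signal halves at 20 nM and falls to background at high dose, so I want to know whether anything makes that midpoint misleading.

I start with the cells, which also act as a sink for the reagents. Five thousand cells with 29,000 receptors each carry about 1.5 × 10^8 sites, or 0.24 femtomoles. In 30 µL, that is about 8 pM. At the expected equilibrium occupancy of roughly 60%, they would remove 5 pM of the 245 pM antibody, about 2%, and at most 0.04% of the drug at 20 nM. I would need around ten times as many cells before antibody depletion mattered much, so I can dismiss it.

Next I consider the plastic and any liquid left on the pellet. A sticky drug could adsorb to the well, but nothing given suggests that this one does. A microlitre or two of residual buffer would change concentrations by only about 3 to 7%. The twofold dilution on adding antibody is already included, because 20 nM is the final concentration.

Then there are the cold incubation, wash and fixative. The cold suppresses internalisation, so lost signal should reflect blocked binding. Washing removes drug, but it also removes the free antibody that could fill the vacated sites, and such a tight antibody should mostly stay bound. Any effect of fixation on the fluorophore applies equally across wells. The antibody may not fully equilibrate in two hours, which would matter for converting to an affinity constant, but the IC50 is defined by the conditions used.

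I would report an IC50 of about 20 nM for inhibition of antibody binding, confirmed by fitting the full curve, and state the conditions as 0.245 nM antibody for two hours at 4 °C. Modest changes in cell number should not shift it.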